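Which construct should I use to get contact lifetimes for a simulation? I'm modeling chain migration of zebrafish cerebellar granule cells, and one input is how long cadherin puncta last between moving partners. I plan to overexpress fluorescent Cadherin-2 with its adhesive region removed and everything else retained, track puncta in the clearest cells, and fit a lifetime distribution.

That design keeps the tail, making it a dominant negative. Your brightest cells won't join chains, so you would be fitting disrupted contacts. Delete EC2–EC4 and swap the tail for mCherry. Bright cells migrate with this version, and neither deletion has been shown to be enough alone. Heat-induce it mosaically around migration onset, then check departure, chain formation and heading against non-expressing neighbors. It co-immunoprecipitates with tagged full-length Cadherin-2, but isn't proven to mirror the native protein. Fit only after the migration check passes, and enter the values as reporter lifetimes.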